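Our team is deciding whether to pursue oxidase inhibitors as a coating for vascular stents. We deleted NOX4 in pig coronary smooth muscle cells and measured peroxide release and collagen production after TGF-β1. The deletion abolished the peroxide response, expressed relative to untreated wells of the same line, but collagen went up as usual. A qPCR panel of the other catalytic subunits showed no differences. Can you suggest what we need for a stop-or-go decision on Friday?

You cannot justify stopping until you know that peroxide output actually fell. Cells lacking NOX4 sometimes settle at a higher resting output, maintained by NOX1. Your panel would miss this, because NOX1 expression can hold steady while p22phox, a subunit they share, increases.

Before Friday, return to the raw readings and express each line, treated and untreated, as H₂O₂ / (mg protein × hours). This comparison matters most. Uniformly low values in the deleted line support depletion, while uniformly high ones point to another producer.

Next, measure p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners, verifying changes at the protein level. Transfect the deleted line with siRNA against NOX1, or whichever isoform remains detectable, and require peroxide and collagen induction to drop together. Confirm with single and paired knockdowns in unedited cells and another line. If only the pair works, your coating would need to inhibit both enzymes.

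Laboratories disagree about this compensation, so verify it in your pig cells. For now, tell the team only that removing NOX4 was not enough.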